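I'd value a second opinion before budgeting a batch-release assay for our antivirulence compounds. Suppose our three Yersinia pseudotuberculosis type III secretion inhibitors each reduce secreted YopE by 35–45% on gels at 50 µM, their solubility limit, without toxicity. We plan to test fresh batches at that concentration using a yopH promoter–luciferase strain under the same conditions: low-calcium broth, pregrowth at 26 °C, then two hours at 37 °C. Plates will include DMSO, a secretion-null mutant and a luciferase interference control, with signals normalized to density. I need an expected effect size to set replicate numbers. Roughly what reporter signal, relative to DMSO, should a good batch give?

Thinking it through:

The tempting estimate is 55 to 65% of DMSO, but that requires transcription to follow secretion proportionally. The link is indirect: low calcium opens the secretion channel, the negative regulator LcrQ is exported, and repression of yop expression lifts. A secretion-null mutant retains LcrQ and should be dim, but it only shows me what a complete block does.

These compounds leave about 60% of secretion running. The broth also matters, because besides making Yops detectable, calcium removal holds the system fully induced, while 37 °C drives the activator LcrF. Over two hours, the remaining export capacity could well keep LcrQ below its repressing level. Less YopE would reach the supernatant while the promoter stayed fully on. A proportional drop could occur if the compounds shut down a fraction of cells completely or acted on transcription itself, but nothing given establishes either.

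Could anything else move the light? Direct luciferase inhibition has its own control, DMSO is matched, and growth effects should be small given the lack of toxicity and the density normalization. Luciferase also accumulates, which would blur a brief delay in induction. And I can't raise the dose until feedback engages, because 50 µM is already the solubility limit.

So I expect a good batch to read close to DMSO, roughly 90 to 100%, even on plates where the null mutant gives an excellent window. I'm moderately confident of that, though less so of the exact range. Extra replicates would then be unlikely to separate good batches from inactive ones. I'd budget release around secreted YopE, by quantitative gel or immunoassay against a reference batch, and reconsider the reporter only if one pilot plate with gel-verified material shows a clear drop.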